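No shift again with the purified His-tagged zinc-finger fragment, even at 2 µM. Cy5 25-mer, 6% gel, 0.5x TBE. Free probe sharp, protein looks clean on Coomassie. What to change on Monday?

My first bet is that the fingers have lost their zinc, since 0.5x TBE contains about 1 mM EDTA. Cast and run the gel in Tris-borate without EDTA, and leave it out of the binding buffer and loading dye too. Preincubate the protein for 30 minutes in 20 mM HEPES pH 7.5, 50 mM KCl, 50 µM zinc chloride, 1 mM TCEP, 5% glycerol and 0.1 mg/ml BSA, then add about 5 nM probe. Omit poly(dI-dC) for now, as it can mask weak binding.

The next possibility is that the complex falls apart during the run, so use a pre-run gel at 4 °C and about 100 V for 30 to 40 minutes. Compare 0, 0.1, 0.5 and 2 µM protein with and without added zinc, alongside a known binder and its probe if available. Rescue only with zinc means the prep was depleted, while rescue in both points to the old assay conditions. Include the labelled strand alone to check that your probe really annealed.

If it's still blank, try anisotropy with the same probe to catch binding that won't survive a gel. If that's flat too, check that the fragment contains all the fingers and the probe has the whole site, then re-express with 100 µM zinc in the medium and keep reductant present throughout purification.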